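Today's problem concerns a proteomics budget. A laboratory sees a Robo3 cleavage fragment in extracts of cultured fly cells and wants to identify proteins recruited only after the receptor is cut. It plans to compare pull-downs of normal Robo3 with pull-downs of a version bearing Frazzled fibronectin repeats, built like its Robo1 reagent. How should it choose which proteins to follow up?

A hurried hit list could label proteins as cleavage dependent when the replacement itself disrupted their binding. Unlike its Robo1 counterpart, this Robo3 chimera remains cleavable in culture, yet it stops pulling down RPTP69d, which boosts Robo3 at the surface. That knowledge rests on a single design, so blot yours beside wild type. Then spend your first mass spectrometry run finding Robo3's new terminus. Alter nearby residues, and select a variant that resists cutting while retaining Slit binding, RPTP69d binding, and the surface boost. Only then compare pull-downs and rank hits.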